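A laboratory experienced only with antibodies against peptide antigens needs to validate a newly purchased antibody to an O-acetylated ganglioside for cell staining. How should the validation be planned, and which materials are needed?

Build the validation around removing the O-acetyl group, which replaces your usual peptide block. Start with live cells on ice, because alcohols and detergents extract gangliosides.

- Titrate at about 1 to 20 µg/mL on known positive and negative cells, with a viability dye, matched isotype and appropriate secondary (often anti-IgM).
- For 9-O-acetyl targets, confirm that influenza C esterase removes staining while mock treatment does not. An antibody to the parent ganglioside should still bind.
- Run TLC immunostaining of cell extracts and both acetylated and parent standards. Ammonia treatment should abolish the reactive band. You need silica HPTLC plates, a tank, chloroform, methanol, aqueous calcium chloride, polyisobutylmethacrylate and an HRP secondary, or a glycolipid collaborator.
- Also run a Western of your cells, since some antibodies to 9-O-acetyl-GD3 bind glycoproteins too. Bands absent from the isotype control mean staining may not reflect the ganglioside alone.

Store standards dry and frozen, since the ester hydrolyzes easily.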